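A botanist would naturally assume that potassium iodide, given to remove hydrogen peroxide, changes only that oxidant. Yet repeated dosing of Arabidopsis buds also raises the petals' superoxide signal, for unknown reasons. Altered cell shapes could reflect either change.

Similarly, streptomycin stops chloroplasts making protein, but also slows removal of the protective pigment zeaxanthin, although the enzyme responsible is made elsewhere. The link appears indirect. Both treatments do more than their labels say.

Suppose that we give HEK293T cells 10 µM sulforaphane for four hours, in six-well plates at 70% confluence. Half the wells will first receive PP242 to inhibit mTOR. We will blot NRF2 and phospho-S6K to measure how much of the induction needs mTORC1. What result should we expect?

One compound is standing in for one target, so that target will be credited with everything the compound does. PP242 corresponds to the iodide, and NRF2 to petal shape. Induction may well vanish, making mTORC1 look essential.

That direction is known from experience rather than analogy. In these cells PP242 can prevent induction while Torin1, rapamycin and starvation leave it intact, so its effect is probably off-target. NRF2's short half-life does not establish a need for mTORC1.

Laboratories disagree, so run all four treatments and vehicle, with and without sulforaphane. Start Torin1 at 250 nM, and match it to PP242 for suppression of phospho-S6K and phospho-4E-BP1. If only PP242 blocks induction, report a probable off-target effect.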